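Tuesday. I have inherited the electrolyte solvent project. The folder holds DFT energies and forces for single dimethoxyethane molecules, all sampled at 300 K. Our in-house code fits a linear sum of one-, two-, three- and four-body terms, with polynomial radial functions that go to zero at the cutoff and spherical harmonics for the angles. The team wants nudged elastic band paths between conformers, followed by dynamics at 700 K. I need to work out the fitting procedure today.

Both jobs leave the sampled region, so my biggest decision is the energy reference. Once atoms separate, only the one-body terms survive. If I set those from the training mean, I am claiming that atomizing the solvent costs nothing, and even a simple rotation could run downhill where it should climb. Free-atom references force a deep well, which is probably why they extrapolate better. I will use them even if centering scores slightly better on held-out frames.

First, I will calculate E0 for triplet carbon, doublet hydrogen and triplet oxygen, each alone, with the trajectory's DFT settings.

Second, my targets become E_bind = E_total − Σ_Z N_Z E0(Z), with N_Z the count of each element. They should be negative by several eV per atom. I must leave them uncentered and allow no intercept.

Third, I will freeze the one-body terms at E0 and fit energies and forces jointly. If our code subtracts references internally, it gets raw totals.

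Fourth, the many-body basis needs an inner cutoff against short-distance oscillations, plus a low-degree pair basis for repulsion.

Fifth, I will minimize ‖Ψc − t‖² + λ‖Γc‖², with weighted design matrix Ψ, coefficients c and weighted targets t. The diagonal Γ approximates each function's pth derivative through Σ(n^p + l^p) over its radial and angular indices.

Sixth, I will select λ and p from validation errors and a few DFT torsions and stretches reaching past the data. Removing a false dip justifies somewhat larger force errors.

Finally, I will test new scans, run the model at 700 K and recompute snapshots with DFT. This matters because the reference choice rests on sparse scan evidence, and its benefit in hot dynamics is inferred. Force errors could still double or worse, and adding hotter training frames should help only partly. Without fragment data, I will not quote dissociation energies.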